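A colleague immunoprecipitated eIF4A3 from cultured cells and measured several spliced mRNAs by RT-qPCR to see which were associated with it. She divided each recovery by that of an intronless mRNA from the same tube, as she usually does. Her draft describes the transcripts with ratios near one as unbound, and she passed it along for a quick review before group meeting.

Calling those transcripts unbound could discard real targets. Intronless mRNAs as a class crosslink weakly to eIF4A3 and Casc3, and a reference twofold above background halves every enrichment. She should run a matched IgG immunoprecipitation from the same lysate, then divide specific percent input by IgG percent input for each amplicon, including the intronless one. Reports are mixed, and some intronless transcripts look negative, so her bias may be slight. Her reference qualifies as a negative only if its recovery is close to IgG and unchanged by confirmed eIF4A3 depletion.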